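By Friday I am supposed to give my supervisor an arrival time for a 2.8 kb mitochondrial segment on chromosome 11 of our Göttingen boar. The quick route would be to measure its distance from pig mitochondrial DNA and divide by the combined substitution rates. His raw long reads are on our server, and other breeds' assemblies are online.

His copy alone won't do. Some pig assemblies put certain insertions about 2% from mitochondrial DNA where most put them at 10%, making them look fivefold younger.

I'll retrieve this locus by its flanks from many differently built assemblies and compare identities against one mitochondrial genome. Agreement means I date it normally. If his is several points higher, I'll check raw reads crossing from unique flanks into it. A more diverged consensus is what I'd try dating first. If the reads support his assembly, I'll accept the sequence but bring the other breeds' copies into the estimate.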